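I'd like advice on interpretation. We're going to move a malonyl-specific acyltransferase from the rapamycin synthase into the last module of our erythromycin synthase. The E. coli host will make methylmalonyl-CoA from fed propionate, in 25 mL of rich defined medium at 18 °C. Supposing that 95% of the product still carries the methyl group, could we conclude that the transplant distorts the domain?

You would be inferring a defect without knowing that the job's materials were available. Missing support can suppress one output while others carry on. Mouse B cells briefly deprived of serum switch normally to IgG1 antibody but poorly to IgE, for want of serum's glucocorticoids.

Your methyl product is the output that carries on. Desmethyl product needs malonyl-CoA, which these cells hold so low that even an intact domain can mostly use methylmalonyl-CoA. Your 95% therefore wouldn't establish distortion.

Before deciding, express MatC to import malonate and MatB to activate it, and feed 20 mM each of neutralized malonate and propionate. Shifts beyond a hundredfold are possible. Compare both titres with unsupplemented controls, and if the ratio hardly changes, verify that malonyl-CoA rose before investigating folding.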